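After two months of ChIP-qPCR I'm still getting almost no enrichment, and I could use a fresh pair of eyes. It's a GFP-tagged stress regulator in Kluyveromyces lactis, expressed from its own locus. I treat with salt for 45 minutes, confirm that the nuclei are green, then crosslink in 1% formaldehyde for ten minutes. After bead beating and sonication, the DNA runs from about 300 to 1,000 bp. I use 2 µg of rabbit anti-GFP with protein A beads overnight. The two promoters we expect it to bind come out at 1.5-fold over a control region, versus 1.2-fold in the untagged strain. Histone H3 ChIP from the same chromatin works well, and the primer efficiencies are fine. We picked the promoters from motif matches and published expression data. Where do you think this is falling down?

My best bet is timing. Yeast salt responses often peak within 5 to 15 minutes, and promoter binding can fade while the protein remains nuclear. Try 0, 5, 15 and 45 minutes, adding formaldehyde directly to the culture, and take RNA in parallel to check that your targets are induced.

Next is the pulldown, since H3 validates the chromatin but says nothing about your GFP antibody. Blot input, unbound and eluate from crosslinked material, heating to reverse the crosslinks. If the fusion stays unbound, switch to GFP nanobody beads. If it is degraded, keep bead beating colder and use fresh protease inhibitors.

It could also be degraded before you harvest. GFP can outlast its partner and may keep nuclei green, though that's uncertain in K. lactis. Run an anti-GFP blot on quick TCA extracts from each time point. If full-length fusion gives way to free GFP (about 27 kDa), crosslink earlier, while it's still intact.

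If you recover full-length protein without DNA, suspect crosslinking. Try 20 minutes of formaldehyde, then a protein crosslinker such as DSG beforehand, which helps with indirectly bound factors.

Finally, the promoters may be wrong, because motifs and expression changes don't establish binding. Center amplicons on the motifs and add three or four more candidates. Also check that the tagged strain induces these genes and tolerates salt like wild type. If it doesn't, move the tag or use Myc or FLAG.

I'd run the blot on leftover chromatin first, then the time course with untagged controls. If recovery and induction are good but enrichment stays flat, try one ChIP-seq pilot at the best time point.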